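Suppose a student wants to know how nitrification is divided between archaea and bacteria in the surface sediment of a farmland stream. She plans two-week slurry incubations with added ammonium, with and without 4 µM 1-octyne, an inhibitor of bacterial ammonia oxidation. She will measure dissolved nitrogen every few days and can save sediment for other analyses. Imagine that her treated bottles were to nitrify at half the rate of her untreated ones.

**Question 1. Could she conclude that archaea do half the work?**

No. That reading assumes that the bacteria have stopped, but in this kind of slurry they go on growing under the standard dose, even if it is topped up. Ignoring growth, and assuming that archaea are unaffected, the treated-to-untreated rate ratio is R = a + f(1 − a). Here a is the archaeal share and f is the fraction of bacterial activity that survives. A ratio of 0.5 fits a = 0.5 with f = 0, and it fits a = 0 with f = 0.5 equally well. Half is only a ceiling.

**Question 2. What should her experiment include?**

Above all, it needs a test of whether the bacteria multiply under octyne. She should quantify bacterial and archaeal amoA genes by qPCR at the beginning and end. Each sediment and depth needs three ammonium-amended treatments (no inhibitor, 4 µM octyne and 6 µM acetylene) and a control without ammonium. Acetylene blocks both groups, so a halt in nitrate production there excludes a heterotrophic source. Her rates should come from nitrate plus any nitrite that builds up, because ammonium disappearance can give as little as about a third of the true rate.

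**Question 3. How should the gene counts determine what she reports?**

She should go by the change in bacterial copies, since archaea in such sediment increase even when nitrification is blocked. Bacterial growth confined to the octyne-free bottles would justify the ordinary subtraction, which still does not separate out comammox organisms. No growth in either set would call for a longer incubation. Growth and nitrate production under octyne, the expected outcome, would mean incomplete inhibition. In that case she should report "octyne-resistant nitrification" at half the control rate, and try a range of doses to learn whether any is selective.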